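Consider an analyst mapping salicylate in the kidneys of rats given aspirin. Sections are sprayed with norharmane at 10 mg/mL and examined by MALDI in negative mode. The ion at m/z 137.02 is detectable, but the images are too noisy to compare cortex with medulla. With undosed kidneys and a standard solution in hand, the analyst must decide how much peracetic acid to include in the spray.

Most people would begin with a broad series such as 1, 4, 16 and 64 mM, expecting trouble only when the oxidant nears the matrix concentration of about 60 mM. In fact, signal drops below that of plain matrix by 10 mM. It roughly doubles near 5 mM and hardly moves at 1 mM. A broad series thus lands on the benefit only by luck.

Instead, compare 2, 3.5, 5 and 7 mM against plain norharmane. Apply each over triplicate, equal droplets of 1 mM salicylate dried on undosed kidney, and calculate:

Gain = mean droplet intensity with additive ÷ mean droplet intensity without it.

Next, inspect the coated tissue by polarized light or electron microscopy. Strong response accompanies small, regular crystals, whereas too much additive leaves a coarse, irregular deposit. Accept a concentration when its deposit is fine and its gain stands clear of replicate scatter. Between equals, prefer the lower, since overshooting is expensive.

The window's boundaries are not well established, so repeat this comparison whenever spray conditions change.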